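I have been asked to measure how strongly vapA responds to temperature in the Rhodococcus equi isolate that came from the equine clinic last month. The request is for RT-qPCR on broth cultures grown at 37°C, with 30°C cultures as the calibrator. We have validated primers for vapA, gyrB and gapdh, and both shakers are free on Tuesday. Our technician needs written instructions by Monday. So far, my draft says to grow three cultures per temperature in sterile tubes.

"Sterile tubes" will probably get me disposable plastic, which can switch vapA on even at 30°C. Every result is divided by that calibrator, so a response of a couple of hundredfold could read as about threefold. Changing brands would not settle it, because even lots of one product differ.

I will write "glass" beside every growth vessel, including starters. Those will grow overnight in brain heart infusion at about pH 7, 30°C and 200 rpm. We will dilute to an OD600 of 0.1, with 3 ml per loosely capped 16 mm glass tube at both temperatures. At a matched growth phase, we will confirm that pH has not fallen and stabilize RNA promptly.

For each gene, I will calculate Q = A^(Cq of the 30°C glass culture − Cq of the test culture), where A is the measured amplification factor per cycle. Then I will divide vapA's Q by the geometric mean Q of gyrB and gapdh.

I expect a contrast of roughly a hundredfold, but the evidence covers few strains, so our own replicates will set the limits.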